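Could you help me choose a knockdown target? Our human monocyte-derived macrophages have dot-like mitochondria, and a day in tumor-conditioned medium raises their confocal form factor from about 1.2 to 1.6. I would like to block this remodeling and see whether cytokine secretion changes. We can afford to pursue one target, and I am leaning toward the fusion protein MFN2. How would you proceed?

Measure mitochondrial size before ordering the knockdown. Dots score near the form factor minimum, so budding during fission can raise the value just as elongation does, and you could target the wrong process.

Prepare both conditions for electron microscopy at your one-day time point. Compare maximum Feret diameters, the longest span of each profile, for roughly 100–150 mitochondria per condition across several donors. If the distribution shifts downward, fragmentation is supported and the fission protein DRP1 is the more sensible target. If profiles lengthen and you see continuous tubules, MFN2 is reasonable.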